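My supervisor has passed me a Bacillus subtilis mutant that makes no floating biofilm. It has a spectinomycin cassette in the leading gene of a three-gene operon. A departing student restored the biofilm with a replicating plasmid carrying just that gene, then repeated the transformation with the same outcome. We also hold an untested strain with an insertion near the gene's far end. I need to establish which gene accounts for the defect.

My first job is to measure the two downstream transcripts in the rescued strains themselves. I will take RNA from the wells I score for biofilm, including wild type, mutant and an empty-vector control.

The cassette may block transcription of both genes, and I cannot assume that they stayed off once the plasmid arrived. Although it replicates, it could recombine through the shared gene and reconnect them to a promoter. The student's repeat would not expose that, since all clones from separate transformations can regain expression. Nor would an empty vector, which shares no sequence with the locus.

Support for this mechanism is indirect, so I want DNA evidence too. Vector-to-chromosome PCR will test for a single crossover, which would preserve spectinomycin resistance. Primers outside the cloned region will show whether a double crossover removed the cassette.

Biofilm without downstream expression would mean that the leading gene suffices. Biofilm with restored expression would leave all three candidates open. In that event, the spare insertion could help. If it silences the downstream genes just as strongly but allows normal biofilm, presumably by sparing the first protein's function, downstream loss alone is an unlikely explanation.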